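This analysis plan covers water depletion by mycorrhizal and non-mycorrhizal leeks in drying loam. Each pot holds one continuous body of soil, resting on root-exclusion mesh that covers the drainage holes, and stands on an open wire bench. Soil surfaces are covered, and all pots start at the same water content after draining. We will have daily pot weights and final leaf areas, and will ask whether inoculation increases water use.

The natural first step is to subtract mean control water loss from mean inoculated loss, and that is appropriate here. Subtraction can mislead when mesh separates two bodies of drying loam, because hyphae may just restore flow that the mesh interrupted. Our mesh lies beneath all the soil, so water never crosses it to reach roots, and no barrier calibration is needed. We will report the difference with a confidence interval, using pots as replicates. We will present leaf area alongside it, since the overall inoculation effect includes any change in plant size.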